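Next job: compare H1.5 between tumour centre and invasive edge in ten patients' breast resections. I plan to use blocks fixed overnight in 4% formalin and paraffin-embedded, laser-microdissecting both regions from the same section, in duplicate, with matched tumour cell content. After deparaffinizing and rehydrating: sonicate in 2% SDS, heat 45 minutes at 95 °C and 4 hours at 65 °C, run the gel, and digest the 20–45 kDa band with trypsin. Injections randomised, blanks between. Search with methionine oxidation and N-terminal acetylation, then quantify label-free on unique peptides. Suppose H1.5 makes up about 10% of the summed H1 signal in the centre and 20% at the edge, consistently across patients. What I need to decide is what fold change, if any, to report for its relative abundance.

Report a roughly twofold increase in H1.5 as a share of total H1 signal at the invasive edge. Calculate the edge-to-centre ratio for each patient, averaging duplicates first, and give the geometric mean with a confidence interval from the ten paired log ratios.

Could formalin account for this? H1 is rich in lysine, so adducts and residual crosslinks will cost some tryptic peptides even after heating in SDS. However, both regions come from one section, with the same fixation time, storage and extraction, and the same peptides are compared in each. Losses may shift the absolute percentages, but they largely cancel in the ratio. To turn 10% into 20%, recovery of H1.5 relative to the other, chemically similar variants would have to be about 2.25 times better at the edge, in patient after patient. Modest local differences in fixation are very unlikely to be that selective.

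With tumour cell content matched and injections randomised, the result stands as a doubling of relative H1.5 abundance, from about 10% to 20%.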